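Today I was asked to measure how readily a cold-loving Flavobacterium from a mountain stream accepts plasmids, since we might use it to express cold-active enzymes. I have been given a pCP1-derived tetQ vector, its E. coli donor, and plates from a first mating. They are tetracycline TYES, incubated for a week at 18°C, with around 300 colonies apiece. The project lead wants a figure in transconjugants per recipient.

The numerator worries me. In the related F. psychrophilum, this medium can give hundreds of recipient colonies by days 6–7 whether or not the donor holds a plasmid. Killing the donor more thoroughly would not remove them. That evidence is limited to one strain, and tetracycline works in some other Flavobacterium experiments, so I have to find out how our isolate behaves. Until then, 300 colonies demonstrate neither success nor failure.

1. I will set up two matings, one with the plasmid-bearing donor and one with the same strain lacking it. Cell numbers, plate batch and incubation time must match. This comparison decides whether my counts mean anything.

2. I will record the fraction plated and measure total viable recipients by dilution plating under conditions that exclude the donor but do not select for the plasmid.

3. I will score both matings every day for the full week. If the control stays clear and my candidates contain plasmid, tetQ can stay.

4. If the counts are similar, I will fix selection before touching the mating conditions. My first choice is to swap the tetQ coding sequence for aac(6′)-aph(2″) behind the same expression signals and repeat both matings. In F. psychrophilum, 10 µg/mL gentamicin should give transconjugants in 3–4 days with a clear control, but I must check that this dose suppresses our isolate. If I am stuck with tetQ, I will titrate tetracycline against the control mating at full plating density for the whole incubation.

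5. I will pick random candidates while the control is blank, restreak them alongside the parent, and extract plasmid. PCR straight off the original plate could merely detect leftover donor DNA.

6. Finally, I will report (colonies × fraction confirmed) / (fraction plated × total viable recipients).

Meanwhile, I can screen the old plates. Finding no plasmid in 30 random colonies would only mean that fewer than about a tenth are real, with 95% confidence.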